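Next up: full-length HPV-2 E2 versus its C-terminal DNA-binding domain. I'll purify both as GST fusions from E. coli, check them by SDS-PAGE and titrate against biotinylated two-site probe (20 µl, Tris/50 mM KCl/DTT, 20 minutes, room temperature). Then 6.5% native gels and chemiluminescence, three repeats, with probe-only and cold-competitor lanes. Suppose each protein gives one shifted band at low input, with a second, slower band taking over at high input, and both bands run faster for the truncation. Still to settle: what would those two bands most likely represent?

Let's draw the probe with its two sites. E2 binds each palindromic site as a stable dimer, and the C-terminal domain handles both dimerisation and DNA recognition. Both proteins can therefore give us three probe states: empty, singly occupied and doubly occupied.

Now we ask what else in the tube could shift it. GST is on both proteins, but it has no appreciable affinity for DNA. To explain these bands it would have to rival E2's roughly nanomolar binding, which is implausible even at 50 mM KCl. GST does dimerise, so it could link E2 dimers into larger assemblies. However, each E2 dimer already holds two GST units close together, where they can pair with each other. Extra linking would more likely give minor smearing or material in the wells than a clean conversion from one band to another.

The remaining ingredients do little beyond their jobs. DTT keeps the DNA-contacting cysteine reduced, and twenty minutes in Tris and KCl at room temperature is gentle. Biotin meets streptavidin only after transfer, so it cannot bridge probes during binding. Chemiluminescence reports only the probe, so free protein is invisible. Purification from bacteria could leave clipped fusions that still bind DNA, but SDS-PAGE should reveal substantial clipping, and those complexes would tend to rise alongside the intact one instead of being replaced by it. What we have is two sites, two bands and an orderly succession, with both bands moving faster when we shrink the protein.

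So we read the faster shifted band as probe carrying one GST–E2 dimer at either site, and the slower band as probe carrying two dimers, one per site. The truncation forms the same two complexes, which run faster mainly because they are smaller. Excess cold competitor should deplete both.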